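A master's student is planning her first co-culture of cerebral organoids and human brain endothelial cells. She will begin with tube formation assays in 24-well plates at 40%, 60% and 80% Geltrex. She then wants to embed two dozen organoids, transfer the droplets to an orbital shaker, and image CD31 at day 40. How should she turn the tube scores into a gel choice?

A tube score reflects cells and gel at rest. A day-40 image also depends on tissue being present and the droplet surviving. Add the tissue, and 80% Geltrex, where endothelial cells alone barely connect, supports surface networks, perhaps through gel breakdown delivering cells to the organoid. Add collection and shaking, and 60% droplets break easily, despite generally branching more. The score thus undervalues firm gel and overlooks the cost of soft gel. She should begin at 80% regardless of it, moving lower only if softer droplets withstand her handling and improve networks on organoids.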